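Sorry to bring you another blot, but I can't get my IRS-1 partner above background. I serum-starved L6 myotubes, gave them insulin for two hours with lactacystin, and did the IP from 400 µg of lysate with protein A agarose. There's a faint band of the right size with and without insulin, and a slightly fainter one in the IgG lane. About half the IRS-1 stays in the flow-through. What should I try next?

I'd shorten the insulin to 5 to 10 minutes at 100 nM. IRS-1 tyrosine phosphorylation peaks within minutes, whereas by two hours feedback serine phosphorylation has uncoupled many partners. Lactacystin preserves the protein but doesn't prevent that feedback, so you can drop it. Starve for about four hours, then compare 0, 5, 15 and 120 minutes. The exception is a partner you suspect acts in IRS-1 degradation. In that case, run the later points with and without inhibitor, since it could either preserve or weaken that interaction.

Lyse cold in 1% NP-40 or Triton with 150 mM salt, protease inhibitors, 1 mM activated orthovanadate and 10 mM sodium fluoride. Blot the IP for phosphotyrosine and PI3K p85. Both should rise clearly with insulin, making them your quickest check on the stimulation and extraction.

Next comes background, because a band barely above IgG isn't yet evidence of binding. Preclear for 30 minutes, use magnetic beads if you have them, wash four times, and move the beads to a fresh tube before eluting. If your partner runs near 50 or 25 kDa, the band could be antibody chain. An IP without lysate will show that, and a conformation-specific secondary usually fixes it.

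Capturing half the IRS-1 is respectable, and perfect capture would only double your signal. You'll gain more from 1 to 2 mg of lysate, with antibody scaled to match and no more beads than it needs. Use protein G if the antibody is mouse IgG1 or goat.

If p85 behaves and your partner still matches IgG, try the reverse IP, or crosslink the cells with 1 mM DSP for 30 minutes before quenching with Tris and lysing.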